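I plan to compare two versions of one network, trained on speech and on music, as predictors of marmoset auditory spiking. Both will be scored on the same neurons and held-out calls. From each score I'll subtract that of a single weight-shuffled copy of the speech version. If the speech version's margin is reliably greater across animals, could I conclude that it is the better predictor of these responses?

Margins over a scrambled model can mislead, since anything that depresses the reference enlarges them. Shuffled trained weights can lose stimulus information, probably through saturation, and so exaggerate what training achieves. Measuring that achievement takes a default-initialized control whose early layers roughly equal a regression on their own input.

For a depressed reference to affect your conclusion, though, it would have to survive into the final comparison. You subtract the same number from both scores, so the difference between margins is exactly the speech score minus the music score. However badly the shuffled copy performs, it cancels.

So yes, that result would show that the speech version predicts these responses better. Run the comparison as planned.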